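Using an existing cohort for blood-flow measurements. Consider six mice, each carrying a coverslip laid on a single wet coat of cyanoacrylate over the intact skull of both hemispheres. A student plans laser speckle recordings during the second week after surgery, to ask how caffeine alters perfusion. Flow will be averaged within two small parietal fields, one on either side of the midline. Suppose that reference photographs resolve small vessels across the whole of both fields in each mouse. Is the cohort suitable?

A window is judged over the area to be measured. Glass placed on one wet coat of cyanoacrylate leaves lasting blind patches, chiefly near the edges. These become a problem when an analysis extends into them, as a whole-cortex map may, or when they hide the mirror partner of a region under study.

For new windows, the UV-cured adhesive NOA61 is the usual first choice, with bubbles removed before curing. It yields fewer patches and more visible vessels, although the reason is uncertain and thin coats of ordinary glue might do as much. Laboratories do not all obtain the same result, so a local comparison should accompany the change.

In this example, the photographs settle the matter. Vessels are resolved across both fields in every animal, which means that no patch covers a measured area. The recordings also end well within the four weeks or so that these windows serve. The student should use the cohort as it stands and compare flow before and after caffeine in the ordinary way.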